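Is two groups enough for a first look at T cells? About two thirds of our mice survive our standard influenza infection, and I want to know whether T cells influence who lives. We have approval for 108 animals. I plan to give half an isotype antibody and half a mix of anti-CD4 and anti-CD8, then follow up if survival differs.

Run four groups at once: isotype, anti-CD4, anti-CD8 and both. T cells can injure tissue and restrain one another, so half a response can be deadlier than none. Your mix could resemble the control even if each antibody alone raises mortality.

Assign 25 mice per group, and use the spare eight to confirm that lung depletion works and spares the untargeted subset. That gives about 80% power for a drop to one fifth surviving. A drop to two fifths needs 70–80 per group.

Compare each treatment with isotype by log-rank at 0.05/3, and make corrected comparisons of the mix with each single antibody. Keep depleting through recovery, weigh daily, and measure lung virus around day 21, remembering that only survivors contribute.

Follow up any survival change, up or down. If only weight or clearance suffers, investigate disease resolution. Stop only if all three confidence intervals exclude effects you care about.

The reversal is known from one immunodeficient model, and several others lack it. Your four groups will let you check which pattern applies.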